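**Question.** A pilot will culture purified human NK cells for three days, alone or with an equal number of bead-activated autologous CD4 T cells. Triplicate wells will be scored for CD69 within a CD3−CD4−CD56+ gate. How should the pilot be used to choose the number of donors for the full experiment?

**Model answer.** The calculation assumes that one marker rule identifies the same cells in both conditions. Markers often lose their exclusivity in new surroundings: at zebrafish tail wounds, a supposed macrophage reporter also lights up some neutrophils.

Here, anything bearing T cell markers is discarded. If that includes NK cells stimulated by contact, the pilot will probably understate CD69 induction, and extra donors cannot remove that bias.

Co-cultured NK cells can indeed acquire CD3, in roughly 6–40% of cells, and become CD4-dim. Label them before mixing with 5 µM CFSE for 10–15 minutes, then quench and wash. Score CD69 among live, dye-positive singlets without excluding either marker, and calculate donor numbers from the mean and spread of those paired differences.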